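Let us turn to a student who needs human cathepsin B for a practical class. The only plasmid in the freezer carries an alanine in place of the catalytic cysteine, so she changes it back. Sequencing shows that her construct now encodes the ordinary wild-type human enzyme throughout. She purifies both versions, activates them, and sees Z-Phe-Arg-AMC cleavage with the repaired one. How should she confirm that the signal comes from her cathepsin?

A hasty report would credit the fluorescence to cathepsin B without checking for other proteases. She should preincubate with 10 µM E-64 for fifteen minutes and require near-complete inhibition relative to an equally preincubated vehicle control, with the alanine version at background. That requirement can mislead when you repair a naturally inactive paralog, whose other substitutions may leave it active yet resistant. But her sequence is wild type throughout, so it has no such substitutions. The usual test applies, and if substantial activity survives fresh E-64, she should suspect contamination.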